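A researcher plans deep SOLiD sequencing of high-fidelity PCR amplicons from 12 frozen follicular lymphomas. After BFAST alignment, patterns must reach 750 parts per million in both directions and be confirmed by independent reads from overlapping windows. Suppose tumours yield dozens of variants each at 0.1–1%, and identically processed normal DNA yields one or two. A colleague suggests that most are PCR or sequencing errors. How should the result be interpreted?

Errors deserve consideration at these frequencies, because raw sequencing error can be comparable to a 0.1% signal. SOLiD's two-base encoding, the requirement for both directions and confirmation in overlapping windows remove much of it. Polymerase errors can pass those filters, since they become real double-stranded molecules. However, an error in the first cycle reaches 0.1% only if there are roughly 500 or fewer starting templates, whereas an ordinary 100 ng input holds about 30,000 copies of a locus. Recurrent errors at difficult sequences could accumulate further, but they would also appear in normal DNA.

That control measures the combined background of amplification, sequencing and alignment, and it yields only one or two calls. For most tumour calls to be errors, the tumours would need roughly ten times that background or more under identical processing. Badly damaged or scarce template could cause such a difference, but frozen tissue avoids formalin damage and usually gives ample intact DNA. This is unlikely to happen across a series of 12 tumours.

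A remaining possibility is that reads carrying many true clonal mutations align poorly and generate false minor calls, which normal DNA would not reveal. This could affect some calls beside dense mutation clusters or indels, and those merit inspection. It is unlikely to yield dozens per tumour that agree across directions and windows. Meanwhile, follicular lymphoma is a germinal centre tumour with ongoing AID-driven hypermutation, so numerous rare variants are expected, particularly at loci that AID targets.

The result is best read as real low-frequency variation in the tumour samples, consistent with subclonal diversity, and the colleague's suggestion is not supported. About one or two calls per sample may be background, so any single variant that matters should be confirmed from a fresh amplification. Enrichment at AID motifs would support the mechanism, but the excess over normal DNA stands without it.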